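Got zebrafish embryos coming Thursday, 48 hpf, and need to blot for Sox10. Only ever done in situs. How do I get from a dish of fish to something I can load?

You'll need to dechorionate, deyolk and lyse them, which takes about an hour. Deyolking matters most, because yolk proteins otherwise overload the lane. Start with 50 embryos per sample.

Remove any remaining chorions with forceps, as for in situs, anaesthetize in tricaine and transfer to a tube on ice. Add 1 ml cold calcium-free Ringer's with protease inhibitors and pipette with a P200 until the yolks break up but the bodies remain largely intact. Spin at 300 g for a minute, discard the cloudy supernatant and wash twice. You can snap-freeze the drained pellet and keep it at -80°C.

Add 2 µl of 1x reducing Laemmli buffer per embryo, grind with a microtube pestle and heat at 95°C for five minutes. Sonicate if it's stringy, then spin at full speed for five minutes. Load 10 to 15 embryos' worth of supernatant on a 10% gel, and expect Sox10 at roughly 50 to 60 kDa. If you need a BCA assay, lyse in RIPA and sonicate instead.

Before Thursday, check that your antibody recognizes zebrafish Sox10, since many mammalian ones don't. Mutant colourless embryos make the best negative control if you can get them. Sox10 is in relatively few cells, so freeze spare pools in case you need to load more. If there's still no band with a good antibody, compare equal pools lysed in Laemmli with and without 300 mM NaCl. SDS alone doesn't always recover a protein fully, though salt may or may not help Sox10.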